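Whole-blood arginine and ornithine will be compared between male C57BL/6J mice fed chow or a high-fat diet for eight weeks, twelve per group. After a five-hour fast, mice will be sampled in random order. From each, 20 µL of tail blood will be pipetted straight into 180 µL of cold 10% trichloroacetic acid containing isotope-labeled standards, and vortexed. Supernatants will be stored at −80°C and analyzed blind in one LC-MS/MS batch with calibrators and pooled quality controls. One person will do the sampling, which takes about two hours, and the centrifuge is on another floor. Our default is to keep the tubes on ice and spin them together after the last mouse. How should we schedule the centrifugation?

The concern with waiting is that red-cell arginase converts arginine to ornithine, which would distort both measurements, perhaps unequally between diets. That requires active enzyme, however. Here the blood goes straight into nine volumes of cold acid and is vortexed, giving about 9% trichloroacetic acid. This far exceeds the buffering capacity of 20 µL of blood and should denature arginase promptly. The reaction is stopped at mixing, and centrifugation merely removes the precipitate.

The acid does more than stop enzymes, so its other effects over two hours deserve consideration. It could hydrolyze protein, and even a small release from so large a pool would matter. But peptide-bond hydrolysis needs strong acid and prolonged heating, and should be negligible on ice. Acid proteases are no better placed, being precipitated at a pH of around one or below. Denaturing hemoglobin also releases heme and oxidants, which would threaten thiols or ascorbate, but arginine and ornithine have no comparably oxidizable group. Lysis releases the cellular amino acids, which is intended in a whole-blood measurement.

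Prolonged contact with the precipitate might cause some adsorption, although both analytes are small, highly soluble cations under these conditions. The labeled standards are present from the outset and should share any such loss. They should likewise track ion suppression by trichloroacetate, which does not depend on when the tubes are spun.

Finally, the first tube waits two hours longer than the last, but random sampling order keeps that from being systematically tied to diet. Repeated trips to another floor would lengthen the session, widen the spread in fasting time and interrupt the handling of the mice, with no expected chemical benefit.

I would keep the default. Hold the vortexed tubes on ice, spin them together after the last mouse, and freeze the supernatants as planned.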